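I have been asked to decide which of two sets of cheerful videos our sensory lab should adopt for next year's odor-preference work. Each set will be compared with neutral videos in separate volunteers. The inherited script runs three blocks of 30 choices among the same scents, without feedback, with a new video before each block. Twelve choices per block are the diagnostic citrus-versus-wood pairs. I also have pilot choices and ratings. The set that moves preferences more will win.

I should put as many diagnostic pairs as possible after the first video and judge the sets on that block. If I need four fillers, 26 of the 36 pairs will fit. The other ten will open block two, with items counterbalanced across blocks, and secondary pairs will follow.

My reason is that later videos may cheer people just as much while moving their choices far less. Equal thirds could cost me a third to half of each set's effect, narrowing the gap between them until noise picks the winner. Recovering that sensitivity would take roughly two to three times as many volunteers.

I will preregister a mixed-effects logistic regression with group, block and their interaction, coding block one as zero so that the group coefficients describe the initial effects.

The evidence for this fading is thin, and scents may behave differently. I will therefore plot the pilot's choice differences by block and by position within blocks before editing the script. Steady ratings would not settle the matter.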